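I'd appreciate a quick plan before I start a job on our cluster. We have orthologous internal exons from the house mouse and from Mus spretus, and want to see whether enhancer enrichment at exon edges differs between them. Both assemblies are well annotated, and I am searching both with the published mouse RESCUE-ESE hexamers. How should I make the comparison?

Calculate matches per hexamer window in identically defined flanks and cores, then compare flank-to-core ratios between the species, keeping orthologues paired when you resample genes for confidence intervals.

You would need to vet the motifs first if each species brought its own predicted list, since one with skewed composition and a reversed relationship to boundary amino acid trends can manufacture a difference. You are applying a single list, already known to agree with mouse boundary trends, to two closely related mice. Go ahead and submit the job.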